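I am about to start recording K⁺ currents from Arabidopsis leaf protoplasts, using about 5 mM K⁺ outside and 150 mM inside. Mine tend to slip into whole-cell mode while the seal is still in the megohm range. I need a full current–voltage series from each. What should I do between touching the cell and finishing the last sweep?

Keep the command at 0 mV whenever you are not pulsing, starting before contact. Without a prior gigaseal, the familiar −60 to −80 mV hold often lets inward current climb until the protoplast dies. At zero, K⁺ channels remain open, but the current usually eases and settles within ten minutes. Wait for that, verify resistance and access with small steps, and separate your brief sweeps with 20–30 seconds at zero. Only one group's experience backs this, so compare stability and survival in a few cells before adopting anything more negative.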